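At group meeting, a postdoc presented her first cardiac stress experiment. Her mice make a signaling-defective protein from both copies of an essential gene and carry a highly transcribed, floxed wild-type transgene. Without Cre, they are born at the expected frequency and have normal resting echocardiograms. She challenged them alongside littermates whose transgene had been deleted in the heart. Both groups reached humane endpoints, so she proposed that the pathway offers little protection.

That conclusion needs a control known to have a working stress response. Her Cre-negative mice may themselves be partial loss-of-function mutants, since strong transcription can leave wild-type protein in the minority, enough for a resting heart but too little to survive a challenge. Both groups could have failed precisely because the pathway matters. She should pilot the challenge with Cre-negative heterozygous littermates that carry the transgene, using their native wild-type allele to set the baseline. Rescued homozygotes should be reported separately unless their signaling, injury and survival match that baseline.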